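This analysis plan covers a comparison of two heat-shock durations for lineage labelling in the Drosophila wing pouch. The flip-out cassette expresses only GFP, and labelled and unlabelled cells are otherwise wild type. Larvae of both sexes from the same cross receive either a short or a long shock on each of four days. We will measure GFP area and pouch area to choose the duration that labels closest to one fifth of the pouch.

We will pool the sexes and compare mean coverage between durations. Separation by sex is needed when the clones are Minute losers, because these occupy much less of the pouch in males and an uneven sex ratio can then imitate a treatment effect. Our clones differ from their neighbours only by GFP. They are neutral, and neutral clones are not known to show that gap.

The analysis will proceed as follows.

1. Outline the pouch and the labelled regions with duration concealed, applying one segmentation rule to every image.
2. Divide GFP area by pouch area, using one disc per larva. This accounts for differences in disc size.
3. Average the discs for each duration on each day, since induction varies between heat shocks.
4. Report each duration's mean across the four days, along with the mean within-day difference and its confidence interval.
5. Choose the duration whose mean lies nearest 0.20, preferring the more consistent one if they are similarly close.

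No border apoptosis measurement is needed, because there are no losers and we are making no claim about competition.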